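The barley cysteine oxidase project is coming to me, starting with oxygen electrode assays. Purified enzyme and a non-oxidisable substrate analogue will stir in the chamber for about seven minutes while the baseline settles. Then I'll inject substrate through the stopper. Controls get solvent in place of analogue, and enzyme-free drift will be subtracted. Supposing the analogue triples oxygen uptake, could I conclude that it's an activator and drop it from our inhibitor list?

Settling the baseline doubles as a preincubation, during which the enzyme can bind a substrate lookalike without processing it. Whatever that does to a catalyst may persist into the timed reaction, where it gets mixed up with the effect of competition.

Arabidopsis PCO4 can speed up several-fold after a wait with unreactive mimics, even with one that inhibits when added alongside substrate. It probably remains in a more active conformation. That gives me grounds to suspect the barley enzyme, though no proof. A tripled rate would establish only that this order of addition beats the solvent control, and dropping the analogue could cost us an inhibitor. It might also just protect the enzyme from decay during stirring.

I'll let the baseline settle without analogue, then inject analogue and substrate from one syringe, keeping the final concentrations unchanged. The original order will be a separate condition. Each needs solvent and unrelated-peptide runs, and I'll compare absolute rates with freshly diluted enzyme to distinguish a gain in activity from a loss prevented.

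If the increase shrinks or reverses on co-injection, that would point to priming, provided the preincubated rate also exceeds that of freshly diluted enzyme. Even an increase that remains wouldn't exclude binding at the active site. I'll decide the analogue's place on the list from the co-injection rates, and confirm any slowing with a concentration series delivered the same way.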